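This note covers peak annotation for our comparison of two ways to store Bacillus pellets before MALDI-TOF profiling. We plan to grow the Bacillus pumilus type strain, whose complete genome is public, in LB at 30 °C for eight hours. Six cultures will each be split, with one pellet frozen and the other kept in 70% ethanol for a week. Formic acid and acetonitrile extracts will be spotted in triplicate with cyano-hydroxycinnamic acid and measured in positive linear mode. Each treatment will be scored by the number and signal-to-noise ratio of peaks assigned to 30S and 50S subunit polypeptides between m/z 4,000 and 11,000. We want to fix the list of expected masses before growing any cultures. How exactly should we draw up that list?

Can I simply translate the ribosomal genes and calculate their masses? The genome matches the strain, so the sequences are right, but the instrument sees mature proteins. The initiator is normally deformylated, and methionine is usually removed when the second residue is alanine, cysteine, glycine, proline, serine, threonine or valine. Ignoring that would misplace many peaks by 131.2 Da.

Could the cultures contain something other than I expect? Small acid-soluble spore proteins fall in this window, but eight hours in LB at 30 °C should give overwhelmingly vegetative cells, and splitting each culture balances growth stage.

Would a week in ethanol change the masses? Esterification should be negligible without acid, provided the ethanol is removed before extraction. It may change protein recovery, but that is what the comparison should measure.

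What about the formic acid? When concentrated, it can formylate serine and threonine, adding 28 Da each time. Minutes of contact should do little, whereas extracts left for hours risk losing signal to satellites. That calls for prompt spotting rather than extra entries.

Does the matrix complicate assignment? It favours some doubly charged ions, so larger ribosomal proteins could appear within the window. I can flag those coincidences beforehand. Linear mode will not resolve isotopes here, so I need average masses.

What, then, would I fix? I would take every annotated 30S and 50S protein, including paralogues, check start sites against Bacillus subtilis orthologues, and apply the methionine rule. I would allow both forms for threonine or valine in second position, where cleavage is less dependable. I would then calculate average masses, add 1.008 for the proton, and retain m/z 4,000 to 11,000. Matching would use a preset tolerance of 500 ppm, counting each protein once and excluding ambiguous overlaps in both treatments.

I am fairly confident that this list will explain many of the strong peaks, though not every entry will appear. My one precaution is to spot paired extracts promptly, after equal time in acid.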